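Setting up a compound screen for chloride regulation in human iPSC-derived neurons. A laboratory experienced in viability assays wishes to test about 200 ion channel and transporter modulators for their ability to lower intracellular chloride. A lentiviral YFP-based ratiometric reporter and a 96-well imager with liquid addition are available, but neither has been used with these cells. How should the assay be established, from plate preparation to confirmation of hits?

Establish that the reporter can detect a chloride decrease in these cells before screening. Plate about 30,000 to 50,000 neurons per well on polyornithine and laminin in black optical plates, filling edge wells with buffer. Test multiplicities of infection of 1, 3 and 5, and image after four to six weeks of maturation, checking KCC2 and NKCC1 expression.

Calibrate in high potassium chloride standards with 10 µM each of nigericin and tributyltin. Then run plates of vehicle and 10 µM bumetanide on three days, aiming for a Z' near 0.5. If the resting window is too small, load chloride with GABA in elevated potassium and measure recovery instead.

Screen at 10 µM in 0.1% DMSO, with six vehicle and six bumetanide wells per plate. That takes five plates per run, repeated on three differentiations with shuffled positions. Read baseline, immediately after addition to expose fluorescent compounds, and at one and 24 hours. Analyze each well's ratio change, selecting reproducible shifts beyond three robust standard deviations of vehicle, and finish with the laboratory's usual viability assay.

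Retest hits from fresh powder in eight-point curves. Counterscreen with a pH dye, because alkalinization looks like lower chloride to YFP, and confirm the best few by gramicidin recordings of the GABA reversal potential.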